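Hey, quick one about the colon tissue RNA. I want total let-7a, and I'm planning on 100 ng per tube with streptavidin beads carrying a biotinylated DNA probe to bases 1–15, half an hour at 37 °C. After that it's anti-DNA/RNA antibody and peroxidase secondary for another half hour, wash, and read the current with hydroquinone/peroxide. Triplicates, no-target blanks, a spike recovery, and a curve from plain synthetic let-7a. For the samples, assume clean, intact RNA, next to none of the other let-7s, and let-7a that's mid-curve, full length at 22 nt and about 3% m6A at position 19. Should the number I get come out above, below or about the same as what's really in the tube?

The first thing I'd check is whether the methylated molecules count the same as your unmethylated standard. An m6A within a duplex can weaken pairing a little, so it could in principle reduce capture or antibody binding. But your probe pairs with bases 1–15, and position 19 sits four bases beyond that, in the single-stranded tail. The antibody recognises the hybrid, which is identical with or without the methyl group. Even if every methylated molecule were invisible, you'd lose only 3%, probably less than your tube-to-tube scatter, and the real loss should be a small fraction of that.

Next is whether a 15-base hybrid captures enough in half an hour and survives at 37 °C. That stretch of let-7a is purine-rich, which makes for a particularly stable RNA/DNA hybrid in ordinary salt. Capture also needn't be complete, because the synthetic standard has the same sequence and overhang and goes through the same steps, so any shortfall is built into the curve.

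The last possibility is extra signal from the rest of the RNA. The other let-7s would be the serious concern, since several match across those 15 bases, but you've ruled them out. Precursors contain the sequence too, though they're usually much scarcer than the mature form and hold it in a hairpin stem that competes with the probe. Anti-hybrid antibodies can also bind some double-stranded RNA, but little of a clean 100 ng input should remain on washed beads, and it would have to rival a mid-curve signal to matter. Your spike recovery will show any appreciable suppression by the sample.

Your number should come out about the same as what's really in the tube, within normal assay error. It represents total let-7a, methylated and unmethylated together, and the plain synthetic curve is appropriate without any m6A correction.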